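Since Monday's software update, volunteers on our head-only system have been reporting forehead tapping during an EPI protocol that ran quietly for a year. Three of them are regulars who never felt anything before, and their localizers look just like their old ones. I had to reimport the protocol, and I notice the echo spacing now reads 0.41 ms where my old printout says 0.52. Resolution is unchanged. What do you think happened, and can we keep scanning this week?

The update or reimport most likely shortened your echo spacing, and the faster switching is stimulating nerves in the forehead. At the same resolution, going from 0.52 to 0.41 ms needs roughly 27% more gradient amplitude and up to 60% more slew rate, easily enough to cross someone's threshold. The unchanged localizers argue against positioning.

You can keep scanning this week once the old timing is restored, but stop using the imported version. Set the spacing to 0.52 ms and compare bandwidth, gradient mode, ramp sampling, phase encoding direction, TE and TR with your printout. If it won't accept 0.52, look for a switch to a faster gradient mode or automatic minimum spacing.

Run a phantom, then try a short run on one of those regulars, with their agreement and the squeeze ball in hand. If the tapping has gone, carry on. If it persists with matching settings, the update may have changed the ramps or stimulation model, so pause that protocol and call the vendor. Either way, tell them and your MR safety lead, and check any other reimported protocols.

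Brief tapping does no lasting harm, but flag the data collected since Monday. Their distortion will differ, and distortion correction needs the echo spacing that was actually used.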